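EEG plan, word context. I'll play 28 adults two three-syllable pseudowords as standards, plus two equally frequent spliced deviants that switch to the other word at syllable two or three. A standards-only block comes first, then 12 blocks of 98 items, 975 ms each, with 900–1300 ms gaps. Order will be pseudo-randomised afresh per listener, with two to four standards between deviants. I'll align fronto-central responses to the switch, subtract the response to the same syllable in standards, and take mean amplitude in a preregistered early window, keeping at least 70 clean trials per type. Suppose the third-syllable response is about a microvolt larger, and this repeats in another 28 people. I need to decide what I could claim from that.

Your subtraction compares the same syllable in expected and unexpected contexts, which removes most of the response due to its acoustics and position. Splicing could still add a transient or disrupt coarticulation, but it would need to do so much more at syllable three to produce an extra microvolt. That is unlikely with clean, comparably made joins, and you can inspect the stimuli directly.

The ordering also gives listeners some information. Once syllable two passes unchanged, a third-syllable switch becomes more likely, and after four standards it is certain. Overall, though, the probabilities are similar, roughly 12.5% at syllable two and 14% at syllable three. Any learning of the ordering should tend to shrink an early mismatch response to the later switch, so it is a poor explanation for your increase.

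The remaining limit is that the third syllable both follows more context and ends the word. Subtraction removes the ordinary word-ending response, but it would not remove a greater sensitivity to errors in final position. Your design cannot size that contribution, although it affects the explanation rather than the existence of the difference.

You could claim a replicated, larger early mismatch response when a familiarised pseudoword is violated at its third syllable than at its second. Because the syllables themselves are familiar, this supports sensitivity to their sequence and is consistent with predictions strengthening as context accumulates. To attribute it specifically to the amount of context, or generalise beyond these items, you would need more pseudowords of varying length.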